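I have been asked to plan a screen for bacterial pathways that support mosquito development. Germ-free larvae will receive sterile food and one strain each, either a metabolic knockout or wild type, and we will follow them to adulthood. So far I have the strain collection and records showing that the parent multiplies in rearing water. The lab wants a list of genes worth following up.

My most important choice is the starting density. A heavy dose seems fair to slow mutants, but larvae digest bacteria, and cells raised in rich medium probably bring nutrients that cover for missing pathways. At 10⁸ CFU/mL, a substantial defect can disappear entirely. Retesting hits later would not help, because that mutant would never become a hit. I need nearly all the biomass to be produced on the larval diet.

1. I will try wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, with axenic controls and a known defective mutant if we have one. I will take the lowest dose that gives reliable development, expecting 10³.
2. I will wash overnight cultures and dilute them serially in sterile water. The volume to add is target density × final volume / stock density. A final 50 mL at 10³ CFU/mL takes 500 µL of a 10⁵ CFU/mL dilution. Plating will verify delivery.
3. Every strain gets that dose and the same food ration. Hits also get tested at 10⁸, where rescue would be consistent with compensation by biomass.
4. I will count CFU in water over time and in washed larvae, including fourth instars.
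5. I will record adults, stalled larvae, pupal deaths and development time. Adulthood goes into a binomial mixed model with random effects for experiment and any shared flask.
6. Impairment despite normal counts points toward metabolism, and I will confirm it by complementation. Impairment with low counts is ambiguous and needs intermediate doses.

The evidence for starting low is narrow, and neither the best density nor the mechanism is settled. Colonization may also differ between laboratories, so my own pilot and counts matter. Any strain that cannot multiply in the water is unsuitable for this design.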